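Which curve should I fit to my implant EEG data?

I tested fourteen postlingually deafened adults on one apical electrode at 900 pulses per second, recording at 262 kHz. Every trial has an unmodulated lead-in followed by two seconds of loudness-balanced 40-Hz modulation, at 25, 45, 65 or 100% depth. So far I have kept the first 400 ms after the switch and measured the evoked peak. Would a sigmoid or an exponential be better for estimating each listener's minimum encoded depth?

You have two whole seconds of 40-Hz modulation per trial, and you are discarding most of it. That stretch can contain an auditory steady-state response, which is often detectable at half depth or less. Your peak is a change response, which generally fades out below full depth despite continued encoding. Either curve would yield exaggerated thresholds or none.

Go back to the unfiltered data, select the mastoid opposite the implant against Cz, and bridge each pulse linearly from −100 to +900 µs. Then check the source, because the implant itself can produce a convincing 40-Hz peak. Record everyone at full depth for five minutes each at 34, 37, 40 and 43 Hz. Latency in seconds equals the slope of unwrapped phase lag, in degrees per hertz, over 360. You want 30–50 ms. A value around zero means you cannot measure that person.

For those who pass, run Hotelling's T² on the segments' complex 40-Hz coefficients, using about 200 per depth. Quote the lowest depth with p < 0.05 as an upper bound on encoding threshold. Whether it matches perception is unestablished, so test that behaviorally if it matters.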